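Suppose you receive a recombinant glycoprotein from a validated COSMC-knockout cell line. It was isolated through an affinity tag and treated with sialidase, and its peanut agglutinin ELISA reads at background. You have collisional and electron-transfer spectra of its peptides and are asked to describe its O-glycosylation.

**1. Which glycans belong in your first search, and why?**

Include Tn (HexNAc, +203.0794 Da) and core 1 (Hex1HexNAc1, +365.1322 Da). Make both variable, let them share a peptide, and permit every serine and threonine to be occupied. The knockout removes only the synthase's chaperone, so small amounts of core 1 can survive, invisible to the ELISA but detectable by mass spectrometry. Omitting it would make a mixed product look homogeneous.

**2. How do you tell whether this sample really contains core 1?**

Experience varies across laboratories, so examine the spectra before assuming it does. Seek precursors 162.0528 Da heavier than all-Tn forms, supported by an m/z 366.140 fragment. Then read the electron-transfer spectra, because one galactosylated core 3 matches the combined mass of core 1 and Tn. Flag sites you cannot resolve, and review any unexplained hexose additions.

**3. What should change if the application tolerates no core 1?**

Use a complete C1GALT1 knockout, which eliminates the synthase itself, and confirm the new product by mass spectrometry.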